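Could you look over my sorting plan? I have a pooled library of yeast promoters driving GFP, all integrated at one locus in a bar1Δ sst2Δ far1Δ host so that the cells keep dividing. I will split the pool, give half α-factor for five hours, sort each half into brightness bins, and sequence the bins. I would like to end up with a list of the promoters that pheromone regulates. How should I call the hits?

Most people would pick whatever moves into brighter bins. However, pheromone can lift GFP per cell about three- to fourfold from any promoter, even without Far1, so unregulated promoters would qualify. Dose dependence and Ste12 dependence would not weed them out.

Spike in PGK1 and TDH3 promoter strains, retain shmoos, and bin on GFP divided by linear side scatter. First check that this ratio, after subtracting treatment-matched autofluorescence, stays steady in those controls. Call hits only where the treated-to-untreated change clearly differs from theirs, then verify by measuring mRNA.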